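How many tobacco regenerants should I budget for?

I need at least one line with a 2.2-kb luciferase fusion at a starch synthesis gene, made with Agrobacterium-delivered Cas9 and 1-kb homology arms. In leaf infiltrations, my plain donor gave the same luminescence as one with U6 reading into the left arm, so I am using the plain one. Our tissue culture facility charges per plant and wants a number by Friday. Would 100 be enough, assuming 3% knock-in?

The arithmetic works, but your assumed 3% is doubtful. A promoterless donor may give no knock-ins in a batch that size. Your leaf data only show that U6 did not help at the left end, reading forward. From the opposite end it can give a severalfold gain, so settle the donor before fixing the order.

1. Add a matched construct with U6 beyond the right arm, pointing backward, antisense to the insert. In all three donors, put guide sites around the entire module to free it from the T-DNA. Your insert length does not rule out U6, since a partial transcript may suffice to open the duplex.
2. Infiltrate the three side by side with the same nuclease and guides. Make sure the luciferase is in frame and contains an intron to exclude bacterial signal.
3. Measure after two days and divide each activity by the plain donor's. Run at least three independent experiments and advance the winner. If you cannot screen, choose the right-end reverse design, although support for that preference is limited and your locus could differ.
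4. Consider the staggered-cutting vCas9 and donor tethering. To tether, flank the donor with piggyBac terminal repeats and attach integration-defective piggyBac transposase to the Cas9 C-terminus, because an N-terminal fusion impairs cutting. Do not multiply the separate gains in your budget.
5. Calculate n = ln(0.05)/ln(1−p), rounding up, for a 95% chance of at least one event at frequency p. You need 299 plants at 1%, 99 at 3%, or 32 at 9%. Leaf ratios rank donors but do not give p, so ask for the option of a second batch.
6. Reserve money to sequence both junctions from outside the arms, verify the full-length insertion and follow segregation in progeny.

On Friday, book about 100 plants provisionally, to start once the donor is chosen.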